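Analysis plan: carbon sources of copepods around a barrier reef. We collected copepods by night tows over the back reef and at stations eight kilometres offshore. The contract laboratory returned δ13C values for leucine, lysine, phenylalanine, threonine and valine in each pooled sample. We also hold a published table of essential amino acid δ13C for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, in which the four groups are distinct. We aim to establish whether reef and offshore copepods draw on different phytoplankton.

Our copepod data lack isoleucine (Ile). Simply training on the five shared amino acids is unsafe, because diatoms and prasinophytes can overlap without Ile, whereas all four groups can withstand losing lysine. That pair may be exactly what distinguishes reef from offshore feeding. The evidence rests on one culture library, so we will measure the overlap ourselves.

1. We will first ask the laboratory whether Ile can be recovered from the chromatograms or measured in leftover material.

2. We will centre each sample by subtracting its own panel mean from each δ13C value, using identical panels for cultures and copepods. Centred values sum to zero, so we will then drop one column, which loses no information.

3. We will fit linear discriminant analysis to the cultures twice, with all six amino acids and with our five, recentring each time. We will compare leave-one-out confusion matrices pair by pair, especially diatoms against prasinophytes, because good overall accuracy can conceal one merged pair.

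4. If that pair stays distinct, we will assign the copepods. If it merges, we will obtain Ile or report a pooled diatom and prasinophyte source. A shared pooled assignment will not count as evidence that the habitats have the same food base.

5. If pooling leaves our question unanswered, we will skip assignment and compare individual centred amino acids between habitats. Higher phenylalanine and lower threonine and lysine on the reef are tentative expectations, while leucine and valine are less dependable.

6. Should we need to predict feeding habitat itself, we will train on copepods of known habitat and add phenylalanine and lysine δ15N. Nitrogen alone is ambiguous, since both reef and deep values can be elevated.

7. We will check each copepod sample's distance from the culture clusters, because cyanobacteria are unrepresented and the classifier always chooses a known class. Assignments will be reported as resemblance, without conversion to diet proportions.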